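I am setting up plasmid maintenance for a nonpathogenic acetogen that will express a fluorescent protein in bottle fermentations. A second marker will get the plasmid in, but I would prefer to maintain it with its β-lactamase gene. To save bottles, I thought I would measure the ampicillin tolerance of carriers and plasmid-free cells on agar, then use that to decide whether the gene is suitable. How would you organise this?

Measure it in your fermentation broth too, and include carbenicillin. In *Eubacterium limosum*, ampR can fail on ampicillin plates while protecting against up to about 5 µg/ml in liquid. The cells' physiological state, the ingredients of the medium and the inoculum are all possible reasons, with no clear favourite. The same gene selects on carbenicillin agar at around 15–25 µg/ml, so ampicillin plates alone might undersell it in your acetogen as well.

Try each drug at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, adding intermediate doses near the point of inhibition, since a useful range can be less than twofold wide. Use paired spots on agar and equally inoculated tubes for broth. Look for growth of carriers with complete inhibition of plasmid-free cells.

Validate any plate dose with diluted carriers and matched empty-vector cells, followed by a new transformation, a no-DNA control and PCR. For the bottles, adopt a drug and dose that separate the strains in that broth, and change genes only if neither drug does.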